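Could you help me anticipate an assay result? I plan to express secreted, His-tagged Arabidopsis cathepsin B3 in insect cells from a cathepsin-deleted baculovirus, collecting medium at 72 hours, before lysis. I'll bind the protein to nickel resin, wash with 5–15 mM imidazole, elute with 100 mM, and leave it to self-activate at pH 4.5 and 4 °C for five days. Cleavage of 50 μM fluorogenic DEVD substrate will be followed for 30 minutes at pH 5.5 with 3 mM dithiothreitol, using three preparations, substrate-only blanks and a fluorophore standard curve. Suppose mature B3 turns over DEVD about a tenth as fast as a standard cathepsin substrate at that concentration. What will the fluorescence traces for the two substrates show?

The traces depend on how much enzyme reaches the assay mature and with its catalytic cysteine free. Deleting the viral cathepsin and harvesting before lysis remove the main sources of competing activity, leaving the side effects of purification and storage to consider.

Nickel resin captures the tag, but it also sheds metal that can bind thiols and encourage their oxidation during five days in air. To flatten the traces, this would have to disable nearly all the enzyme irreversibly. Leached nickel is probably in the micromolar range, roughly, before dilution into the assay, whereas 3 mM dithiothreitol both binds nickel and reverses mild cysteine oxidation. Some activity may be lost, but that loss would scale both slopes equally.

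Imidazole elutes the protein, but it is also a buffer, and 100 mM could hold a weakly buffered activation mixture above pH 4.5. This matters only if the eluate is added without buffer exchange or adjustment. At an actual pH of 4.5, five days allows for slow processing in the cold, and incomplete maturation would again mainly reduce both rates.

The acidic assay buffer suits the enzyme, but could also dim the released fluorophore. The usual aminocoumarins, AMC and AFC, remain fluorescent at pH 5.5, however, and a standard curve in assay buffer accounts for any modest quenching.

Both traces should therefore rise approximately linearly above nearly flat blanks, with the blank-subtracted DEVD slope about one tenth of the standard substrate's slope. That ratio will appear directly if the substrates share a fluorophore, and otherwise after conversion to product concentration. For illustration, 5 μM product from the standard substrate at 30 minutes would correspond to roughly 0.5 μM from DEVD, which is readily detectable. With more enzyme, the faster trace will bend first as substrate runs down, so initial slopes are the proper comparison.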